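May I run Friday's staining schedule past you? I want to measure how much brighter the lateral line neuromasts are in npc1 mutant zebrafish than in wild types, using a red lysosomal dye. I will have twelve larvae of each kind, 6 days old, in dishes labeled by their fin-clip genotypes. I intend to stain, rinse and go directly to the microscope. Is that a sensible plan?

Yes. Fresh LysoTracker Red staining is a problem when you are picking npc1 mutants from a mixed clutch at 3 days, where it takes a 2-hour washout for their olfactory placodes to stand out. Your larvae are already genotyped, and at 6 days ordinary staining makes mutant neuromasts brighter than wild-type ones.

Stain both dishes alike, rinse, anesthetize and mount. Image straight away with the same settings for both groups, average the neuromast intensities within each larva, and compare the twelve mutants with the twelve wild types.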